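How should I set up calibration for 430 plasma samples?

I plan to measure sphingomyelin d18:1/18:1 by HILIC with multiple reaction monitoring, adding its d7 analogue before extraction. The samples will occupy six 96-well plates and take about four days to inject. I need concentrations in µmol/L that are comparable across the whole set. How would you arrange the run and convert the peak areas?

Put a calibration curve on every plate, spacing the curves evenly through the run. Sphingolipid slopes can drift over days even against a matching deuterated standard, and a 20% rise shared by samples makes them read about 20% high on the opening curve.

Spread six pooled quality controls through each plate. If their analyte/d7 ratios move with the slopes, quantify each sample from the curve nearest in injection order. For your lipid, this scheme can roughly halve the coefficient of variation. If both stay within replicate scatter, use one curve.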